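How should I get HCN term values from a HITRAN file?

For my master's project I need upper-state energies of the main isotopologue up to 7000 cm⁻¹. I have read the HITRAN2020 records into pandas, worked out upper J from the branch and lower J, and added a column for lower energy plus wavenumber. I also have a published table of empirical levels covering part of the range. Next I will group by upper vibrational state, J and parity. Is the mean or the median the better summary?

Neither is safe until you know that each group contains a single state. Even HITRAN can give the wrong branch for a large share of lines whose positions, intensities and lower states are fine. Your energy column would then be right, but your grouping key would be wrong. Neighbouring HCN levels are about 3J cm⁻¹ apart, so an intruder at J = 15 is off by some 45 cm⁻¹. Intruders can form the majority of a small group, which breaks the median too.

Do this first.

1. Use the per-line reference codes to locate the parent list and to separate empirical from purely calculated positions. Put partly assigned lines aside.

2. Bring both lists to the same temperature and isotopic abundance. Pair lines having exactly the same lower-state assignment, wavenumbers within 0.005 cm⁻¹ and intensities within a factor of two. The essential point is to omit branch, upper J and upper parity. Tighten and loosen the tolerances to see that pairs stay unique and stable.

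3. Count how many lines agree in their upper labels, disagree, or have no partner.

4. For disagreements, look up the allowed levels with J′ = J″ − 1, J″ and J″ + 1 in your empirical table, and take the one matching E″ + ν. This also works if you cannot get the parent list. Put the corrected branch and parity in new columns, remembering that Q lines change e/f while P and R lines preserve it. Read some raw records to rule out a parsing slip.

5. Group on the new columns without a wavenumber cut, averaging only empirical positions. Report relabellings, position differences and unmatched lines separately.

Finally, plot absolute residuals against wavenumber on a logarithmic residual axis, before and after, marking strong and weak lines. Labelling outliers should disappear from both classes, although calculated positions may remain several cm⁻¹ out.

This fault is known from just one isotopologue and release, and its cause is unexplained. If your count shows a negligible rate, your original grouping is fine.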